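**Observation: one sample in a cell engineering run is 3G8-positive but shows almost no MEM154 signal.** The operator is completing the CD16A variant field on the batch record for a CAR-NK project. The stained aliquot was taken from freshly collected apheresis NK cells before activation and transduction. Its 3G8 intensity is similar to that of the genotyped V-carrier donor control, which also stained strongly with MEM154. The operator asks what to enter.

Enter "158 F/F by phenotype" and continue the run. Faint MEM154 staining is ambiguous in NK-92 transfectants, where V can go nearly undetected despite a distinct 3G8 peak, probably owing to low receptor numbers. Those lines need sequencing. This aliquot, however, contains unmanipulated primary NK cells with as much CD16 staining as the control, so a shortage of receptor cannot explain the result. For each clone, document the geometric mean divided by that of its isotype, and attach the donor control values. No corrective action is needed.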